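One lane on an RNA-mapping blot ought to be blank: the one from cells that never received the ultraviolet light that fastens RNA to protein. On some nitrocellulose products it glows anyway. The membrane keeps free RNA by an unknown mechanism, and the apparent protein-bound signal is inflated.

Protein pull-downs can also fail their blank. Inhibitors known as molecular tweezers adhere to beads bearing no bait protein, and their real ability to block an interaction is obscured. The chemistry may differ, but in both methods a mere holder turns out to retain material of its own accord.

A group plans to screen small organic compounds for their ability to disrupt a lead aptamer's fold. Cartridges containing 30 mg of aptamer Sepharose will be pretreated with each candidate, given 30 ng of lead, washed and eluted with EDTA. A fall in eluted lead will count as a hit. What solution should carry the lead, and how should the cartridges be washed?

This screen needs retention to stop when one type of site is disabled. On a large surface it may continue, because a multitude of slight attractions can do the work of a few strong ones. Lead on the DNA backbone and support would be the counterpart of the glowing blank lane. The signal would stay high after the fold was lost, and, as with the tweezers, active compounds would be discarded.

A minimal buffer is therefore a poor choice: it leaves DNA sorbents free to hold divalent metals without any particular sequence. The medium known to curb this is 5 mM MgCl₂ at pH 6.0. Condition with 5 mL, load in 1 mL and wash with 5 mL, at 4 °C. Before screening, confirm about 80% recovery from untreated aptamer and about 10% from poly-T. Repeat that pair with the compounds' solvent present, since additions to the medium can bring the background back.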